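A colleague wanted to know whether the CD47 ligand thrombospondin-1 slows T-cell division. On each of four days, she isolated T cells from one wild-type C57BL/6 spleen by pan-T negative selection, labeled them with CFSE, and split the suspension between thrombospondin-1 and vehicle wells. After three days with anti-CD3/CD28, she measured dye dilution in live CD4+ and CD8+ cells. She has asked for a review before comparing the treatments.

Compare each treated sample with the vehicle sample from the same spleen, using the four mice as paired replicates. Unequal carryover of immature NK cells matters when preparations come from animals whose NK development differs, such as CD47 knockouts and controls, because depletion through CD49b, CD11b and B220 misses those cells. Here both arms came from one tube, so they started with the same mixture and the same number of T cells. Her usual seeding and gating are appropriate, and she can proceed without additional purification.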